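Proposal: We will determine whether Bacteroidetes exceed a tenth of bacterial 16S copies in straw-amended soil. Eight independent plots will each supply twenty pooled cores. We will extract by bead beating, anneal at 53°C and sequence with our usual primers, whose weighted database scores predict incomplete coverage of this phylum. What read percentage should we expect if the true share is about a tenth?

Review: Many reviewers would query soil patchiness, but twenty cores from each of eight plots answer that adequately. My concern is the attempt to forecast a share after competitive copying. Sequences pass through such steps with unequal success, so each one's final fraction depends on all its rivals. Even a balanced pool of equal-length synthetic DNAs can emerge from bacterial cloning badly skewed, for unknown reasons, defeating forecasts made beforehand.

Your database score is also a forecast made beforehand. It invites the answer "below a tenth", yet Bacteroidetes will rise if they outperform the community average, as permissive annealing or unusual local lineages might allow. You could declare the threshold passed when it is not.

Please state that the reads could fall on either side: a phylum with poor predicted coverage can be overrepresented, and no correction factor is established. Add total mismatch counts alongside the weighted scores, since limited evidence suggests that they follow sequencing more closely. Then budget for Bacteroidetes and total-bacteria qPCR on the same extracts, with plasmid standards. Before ruling on the threshold, test whether read share lies above or below qPCR share by more than replicate variation.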